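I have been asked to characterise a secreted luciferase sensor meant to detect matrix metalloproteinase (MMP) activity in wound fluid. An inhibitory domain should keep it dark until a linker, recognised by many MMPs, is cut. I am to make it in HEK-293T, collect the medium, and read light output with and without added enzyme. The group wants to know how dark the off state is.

Most people would simply call untreated medium the off state. But HEK-293T's own MMPs can almost completely unmask membrane glycoproteins with such linkers. My sensor is soluble, and reports from different labs conflict, so I'll compare it, undigested, with unmasked luciferase and a length-matched 3C-linker version. If it stays dark until digested, I'll continue. If both masked forms glow, I'll rework the mask. If only mine glows, I'll titrate marimastat during production and remove that inhibitor before testing. If it's still too bright, I'll produce it in cells without MMP-2, -11, -15, -16 and -17.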